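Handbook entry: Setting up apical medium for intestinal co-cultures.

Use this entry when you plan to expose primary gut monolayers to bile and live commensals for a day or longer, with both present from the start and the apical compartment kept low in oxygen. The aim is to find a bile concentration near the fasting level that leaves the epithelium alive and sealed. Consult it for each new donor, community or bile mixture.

1. Include the complete mixture on your first plate. In low-oxygen duodenal cultures, bile and commensals can each destroy a monolayer that stays healthy with both. Clearing ingredients one at a time can therefore eliminate the condition that works.

2. Set up 0 and 4 mM bile, each with and without bacteria, in triplicate on that plate. Your cells, strains and recipe will not necessarily show the same protection, and these groups tell you whether they do.

3. Add bile and bacteria simultaneously, under your final oxygen conditions. A dose that is harmless in air can kill when oxygen is low.

4. Measure live/dead staining and Lucifer Yellow permeability at 24 hours and at any later endpoint. Dead monolayers can pass visual inspection.

5. Record the bile-only and bacteria-only results, but give them no veto. Your experimental cultures will never experience either condition.

6. Adopt 4 mM if the combined wells match those with neither ingredient. If they fall short, try 0, 2, 4 and 8 mM in the complete system, and adopt the passing dose nearest 4 mM.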